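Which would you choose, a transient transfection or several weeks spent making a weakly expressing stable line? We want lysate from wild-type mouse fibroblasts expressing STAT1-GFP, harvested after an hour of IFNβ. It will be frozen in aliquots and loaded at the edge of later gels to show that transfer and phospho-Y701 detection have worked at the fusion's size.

A transient transfection floods cells with the protein you'll detect, and a protein in surplus can be modified without its normal trigger. In some systems, overexpressed STAT1 is phosphorylated on Y701 even when the interferon receptor is missing. That misleads anyone who takes the band as evidence of receptor signaling.

Your lane, though, only has to show that the blot can detect phosphorylated fusion protein. The antibody sees the same phospho-Y701 however it arose, so any background simply adds usable signal.

Go with the transient transfection. Express for 24 hours, stimulate as planned, lyse with the usual phosphatase inhibitors, and freeze your aliquots.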